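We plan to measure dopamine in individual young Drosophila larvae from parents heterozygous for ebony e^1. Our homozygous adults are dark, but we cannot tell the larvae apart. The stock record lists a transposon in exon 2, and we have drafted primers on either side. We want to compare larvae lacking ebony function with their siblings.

Band size reflects the DNA actually between the primers, and e^1 homozygotes can give wild-type-sized exon 2 products. All genotypes then match, so 1/4 + 1/2 = 3/4 of offspring are miscalled. A transposon primer cannot remove that shared band. Reports are mixed, so test your dark adults first.

Prefer e^11, which lacks detectable protein despite elevated mRNA. Locate its roughly 500 bp deletion and flank both breakpoints. Wild types give L, homozygotes about L − 500, and heterozygotes both, for example 1,000 and 500 bp. Validate on known heterozygotes before crossing.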